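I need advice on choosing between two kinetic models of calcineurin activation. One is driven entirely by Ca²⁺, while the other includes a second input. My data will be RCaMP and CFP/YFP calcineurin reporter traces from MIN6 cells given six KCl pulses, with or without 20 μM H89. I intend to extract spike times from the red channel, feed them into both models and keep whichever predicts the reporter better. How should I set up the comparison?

A quick fit would favor the second input for a false reason. H89 erases the RCaMP response in these cells while spikes carry on, so the model would need something else to explain the rising calcineurin signal.

Get the spike record right first. Image RCaMP together with high-affinity YC-Nano50 in sister cultures lacking the calcineurin reporter, which shares its CFP/YFP channels. Apply the same six pulses with and without H89. Take spike timing from YC-Nano50, treat spike amplitude as unknown, and compare the two models using that input.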